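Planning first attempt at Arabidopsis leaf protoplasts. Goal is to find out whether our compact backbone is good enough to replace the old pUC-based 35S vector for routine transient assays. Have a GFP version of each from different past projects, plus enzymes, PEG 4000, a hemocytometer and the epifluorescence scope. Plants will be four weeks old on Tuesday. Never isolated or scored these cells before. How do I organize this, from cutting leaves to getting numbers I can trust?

Check both plasmid maps first. To compare backbones, the GFP variant, targeting, promoter, leader and terminator should match, so move the old cassette across if they don't. Prepare both DNAs identically and use Tuesday for practice with the old vector.

1. Cut 20 expanded leaves from unbolted plants into 0.5 to 1 mm strips with a fresh razor.
2. Submerge in 10 mL of 1.5% cellulase R-10, 0.4% macerozyme, 0.4 M mannitol, 20 mM KCl, 20 mM MES (pH 5.7), 10 mM calcium chloride and 0.1% BSA. Vacuum infiltrate for 30 minutes and digest for three hours in darkness.
3. Dilute with W5, filter through 75 µm mesh and spin at 100 g for two minutes. Rest in W5 on ice for 30 minutes, then resuspend in MMG at 200,000 per mL, using cut tips.
4. Mix 100 µL cells, 10 µL DNA (about 10 µg, equimolar between vectors) and 110 µL fresh 40% PEG in 0.2 M mannitol and 100 mM calcium chloride.
5. After ten minutes, add 440 µL W5, spin and leave in WI for 16 hours. Yoo, Cho and Sheen (2007) gives the buffer recipes.
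6. Score 200 round, intact cells per tube, blinded, at fixed exposure. Set the threshold with a no-DNA control, using a bandpass filter to exclude chlorophyll.

Once you reach about 50% positive, compare percentage and brightness in triplicate across three isolations. Define "good enough" beforehand, perhaps 80% of the old vector's performance.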